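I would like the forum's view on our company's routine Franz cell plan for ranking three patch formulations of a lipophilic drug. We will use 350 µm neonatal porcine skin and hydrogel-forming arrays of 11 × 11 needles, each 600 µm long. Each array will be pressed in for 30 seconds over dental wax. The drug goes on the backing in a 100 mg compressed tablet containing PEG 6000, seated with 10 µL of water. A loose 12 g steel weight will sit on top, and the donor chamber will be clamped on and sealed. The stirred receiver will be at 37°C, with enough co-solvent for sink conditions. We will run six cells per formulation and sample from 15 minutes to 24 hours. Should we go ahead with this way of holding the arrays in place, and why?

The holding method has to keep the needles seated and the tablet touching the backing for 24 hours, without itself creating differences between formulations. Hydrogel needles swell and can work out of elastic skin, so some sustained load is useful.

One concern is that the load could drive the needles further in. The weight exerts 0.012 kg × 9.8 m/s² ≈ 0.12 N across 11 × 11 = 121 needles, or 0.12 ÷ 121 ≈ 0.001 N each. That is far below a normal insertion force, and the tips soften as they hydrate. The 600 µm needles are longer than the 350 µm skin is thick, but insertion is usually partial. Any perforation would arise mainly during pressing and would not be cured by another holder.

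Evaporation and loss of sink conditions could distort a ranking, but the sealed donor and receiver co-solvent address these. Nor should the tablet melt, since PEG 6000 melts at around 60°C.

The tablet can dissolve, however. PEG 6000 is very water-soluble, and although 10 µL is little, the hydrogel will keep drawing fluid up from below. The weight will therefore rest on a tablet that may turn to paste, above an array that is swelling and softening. Would that interrupt the load on the needles? A loose weight settles as the tablet thins and rises as the hydrogel swells, so it presses with the same 0.12 N throughout. That suits a comparison of tablets that may dissolve at different rates, since a fixed holder would tighten or slacken differently for each.

The order of events also helps. The tablet starts as a solid and passes the load straight to the backing while the needles first take up water. It softens substantially only after fluid has come through the array, by which time the needles have swollen in place. There is no pool of donor liquid to float the array, and the drug already lies beneath the weight, so its path is unobstructed. The chamber wall limits sideways movement, and six cells per formulation should make an occasional slip stand out.

The plan should go ahead as written, with the loose 12 g weight on each tablet. The usual look at dismantling will confirm that the needles are swollen and embedded. It is very likely that this arrangement will keep the arrays seated and rank the three formulations fairly.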